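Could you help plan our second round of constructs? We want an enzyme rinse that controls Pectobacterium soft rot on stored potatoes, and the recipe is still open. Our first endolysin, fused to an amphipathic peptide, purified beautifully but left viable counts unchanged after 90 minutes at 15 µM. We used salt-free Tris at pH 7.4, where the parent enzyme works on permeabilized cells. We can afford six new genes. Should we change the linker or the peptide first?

The customary move is to redesign after a negative plate count, but that blames the protein for what may be the buffer's doing. Swapping Tris for HEPES, or raising its pH to 8.0, can uncover several logs of killing. How often this happens is unknown, and the parent's preferences are no guide. Hold the gene order while you check.

1. Most importantly, test all four pairings of 20 mM Tris or HEPES with pH 7.4 or 8.0. Use about a million washed cells per mL, and adjust pH at an assay temperature your strain tolerates.
2. Pair every tube with one receiving storage buffer alone. Neutralize and plate at 0, 1, 3, 6 and 12 hours, since 90 minutes may be too short.
3. Subtract treated log10 counts from matched control log10 counts, ignoring conditions that kill the controls.
4. If a pairing gives at least one log, titrate from 2.5 to 40 µM and confirm with three separate cultures. Then try potatoes with realistic soil, salts, cold and contact time, any of which may erase the effect.

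Order new genes if every pairing fails, or if no practical rinse supports killing.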